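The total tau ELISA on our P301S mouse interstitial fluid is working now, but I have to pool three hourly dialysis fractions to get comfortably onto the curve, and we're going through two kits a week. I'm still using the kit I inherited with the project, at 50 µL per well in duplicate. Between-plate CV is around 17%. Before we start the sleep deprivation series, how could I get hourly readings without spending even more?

I'd replace the kit with an in-house, small-volume ELISA using poly-HRP detection. Pooling adds volume without raising concentration, so if your pools read comfortably, single fractions should mostly work in smaller wells. Buying antibodies separately also cuts the cost per plate substantially.

An established pair for mouse ISF is Tau-5 for capture and biotinylated HT7 for human tau detection, or BT2 to include mouse tau. Start by coating high-binding half-area plates overnight at 5 to 20 µg/mL and blocking with BSA. Load 25 µL per well, made from 10 µL dialysate and 15 µL diluent, and incubate overnight at 4°C. Follow with detector at about 0.3 µg/mL, streptavidin poly-HRP and TMB, titrating the conjugate to keep blanks low. Duplicates then need only 20 µL.

Allow two or three weeks to validate it. Check dilution linearity and spike recovery (80 to 120%), match the perfusate content of standards and samples, and compare a dozen pools with the kit. Absolute values may differ, but they should track, and your lowest light-phase fractions must be quantifiable. If they aren't, try MSD or Simoa at a core facility, where single wells or high dilution may offset the price. If you must start sooner, test single fractions in single kit wells, although that still uses 50% more sample wells than now.

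Your 17% CV matters much less if each mouse's whole time course sits on one plate and is expressed relative to its own baseline. Balance groups across assay days and include frozen aliquots of high and low QC pools on every plate.

Collect into low-binding tubes, since small volumes lose tau to plastic, and correct for tubing dead volume, which can noticeably shift hourly readings relative to sleep deprivation onset.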